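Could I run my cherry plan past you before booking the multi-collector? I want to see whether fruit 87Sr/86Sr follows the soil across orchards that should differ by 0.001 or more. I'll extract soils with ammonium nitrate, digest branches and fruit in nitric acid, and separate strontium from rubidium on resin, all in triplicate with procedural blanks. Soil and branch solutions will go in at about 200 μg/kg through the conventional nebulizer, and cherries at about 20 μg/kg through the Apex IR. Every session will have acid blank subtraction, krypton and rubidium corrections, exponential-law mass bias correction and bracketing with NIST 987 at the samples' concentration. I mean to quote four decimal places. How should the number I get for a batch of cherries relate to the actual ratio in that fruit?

If I imagine the cherry ratios coming out wrong despite good standards and blanks, my first suspect is the different introduction system and tenfold dilution. The Apex can change mass bias, but normalising to 86Sr/88Sr corrects that within each measurement, using strontium itself. NIST 987 run in the same session at the same concentration then removes any shared residual offset. The Apex also gives several times more sensitivity, recovering much of the lost signal, so krypton and background shouldn't matter much more than usual. I'd expect a remaining difference of roughly a few hundred-thousandths, against orchard differences of 0.001.

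What a clean standard can't show me is something carried through from the fruit, particularly rubidium, since cherries are rich in alkali metals and poor in strontium. But the resin removes nearly all of it, and mass 85 reveals what remains in each sample. Even if residual rubidium added 0.001 to the raw ratio, a 2% error in its correction would leave only 0.00002. The separation would have to fail visibly to matter.

I also wonder about strontium picked up during digestion. A blank contributing 1% of the total, with a ratio differing by 0.005, would shift the result by 0.00005. Clean preparation should contribute less than that, and your procedural blanks measure this contribution directly.

So I expect your number to match the actual 87Sr/86Sr of that batch, as conventionally normalised, to about 0.0001 or better, with no meaningful offset from the Apex or the lower concentration. The normalisation also removes mass-dependent fractionation in the tree or on the column, making fruit directly comparable with branches and soil extracts. Four decimal places is reasonable, and I'd book the instrument.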